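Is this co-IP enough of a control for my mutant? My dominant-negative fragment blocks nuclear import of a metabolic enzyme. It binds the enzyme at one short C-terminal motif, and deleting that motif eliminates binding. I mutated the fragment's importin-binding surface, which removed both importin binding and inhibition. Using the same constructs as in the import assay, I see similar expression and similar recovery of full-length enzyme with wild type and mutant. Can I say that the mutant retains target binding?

Yes, you can. A full-length pull-down can mislead when the target is held at two or more sites, because a surviving contact can conceal a broken one. Your enzyme binds through a single motif, so recovering it already tests the relevant interaction. You also used the same constructs in both assays. Show the co-IP with its inputs and usual negative control, and report that the mutation removes importin binding and inhibition while preserving association with the enzyme. That supports a role for importin binding, though it does not establish unchanged affinity.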